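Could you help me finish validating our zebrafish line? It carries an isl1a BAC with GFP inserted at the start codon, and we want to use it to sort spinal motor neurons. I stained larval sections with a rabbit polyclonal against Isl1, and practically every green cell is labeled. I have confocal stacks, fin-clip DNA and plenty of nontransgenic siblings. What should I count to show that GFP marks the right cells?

The usual approach is to report the percentage of double-positive cells, but that can be circular. A construct described as a start-codon insertion may retain native codons in frame with GFP. If your antibody binds that fragment, even wrongly labeled cells will score as correct.

First, compare transgenic and sibling sections in single confocal planes. Isl1 is nuclear, so staining that follows GFP through cytoplasm and axons is a warning. Raise the gain too, because native signal may be much fainter.

Next, amplify your fin-clip DNA from the 5′ untranslated region into GFP. Sequence and translate the product, and compare any Isl1 residues with the immunogen. If there is a fusion, express it in cells lacking Isl1 and stain them, with plain GFP as a control.

If the fusion stains, abandon the overlap and use an independent motor neuron marker such as ChAT. In siblings, divide Isl1/ChAT double positives by all Isl1 cells, then by all ChAT cells. Repeat with GFP in age-matched transgenics, including a stage when Isl1 expression shifts. Matching fractions support agreement between populations, though not cell by cell.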